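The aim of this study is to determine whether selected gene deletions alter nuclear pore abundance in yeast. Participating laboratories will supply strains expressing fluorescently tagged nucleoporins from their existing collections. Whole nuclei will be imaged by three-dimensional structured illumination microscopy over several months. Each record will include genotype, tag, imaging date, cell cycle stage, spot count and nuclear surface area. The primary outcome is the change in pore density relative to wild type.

Each deletion must be compared with a wild type carrying the identical nucleoporin and fluorophore, imaged in the same experiment at the same cell cycle stage. A pooled reference would confound genotype with reproducible differences between markers and with variation between experiments. Similar brightness or common subcomplex membership will not justify pooling, because neither predicts agreement.

Using fixed detection settings, we will calculate for each nucleus:

Relative density = (spot count / surface area) / mean density of the matched control.

These values will be summarized per experiment and reported across independent replicates.

Any marker entering the study will receive its own replicated wild-type baseline, acquired alongside the established strain. This also measures the offset locally, which matters because existing evidence covers only fission yeast and a single pipeline. Basket proteins absent from many pores will not be used.

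Agreement between markers will be judged on relative densities. Apparent losses will be checked against background-subtracted fluorescence per area in unreconstructed images for possible clustering. Absolute estimates will state their marker, even after correction for undercounting.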